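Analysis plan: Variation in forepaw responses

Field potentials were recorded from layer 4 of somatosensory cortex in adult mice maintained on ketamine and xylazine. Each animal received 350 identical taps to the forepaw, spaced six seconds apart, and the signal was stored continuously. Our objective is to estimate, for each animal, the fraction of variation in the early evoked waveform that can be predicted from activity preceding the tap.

These responses vary because each tap arrives during a different phase and state of ongoing cortical activity. In waking animals, state changes extend well above 5 Hz, so the band measuring synchronization needs tuning. Our mice were anesthetized, so the conventional slow band applies.

We will regress the response's two principal component weights on baseline-corrected onset voltage and the ratio of 1–5 Hz to 1–50 Hz power over two prestimulus seconds. We will train on 70% of trials and report variance explained on the remainder, stating the band and including a shuffled control.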